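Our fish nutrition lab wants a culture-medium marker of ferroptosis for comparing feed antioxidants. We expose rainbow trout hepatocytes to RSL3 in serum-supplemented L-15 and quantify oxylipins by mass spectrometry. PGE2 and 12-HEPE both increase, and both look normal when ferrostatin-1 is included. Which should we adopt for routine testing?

Hold off until you know what ferrostatin-1 does to healthy hepatocytes. It can reduce baseline prostaglandin release in mouse fibroblasts, and if trout cells behave similarly, a normal-looking value could hide a continuing RSL3 response. Only a direct check will tell you.

Split each fish's cells among solvent, RSL3, ferrostatin-1, and both compounds, and incubate the same medium without cells for equally long. Track cell counts and mortality.

Analyze log concentrations by two-way ANOVA with fish as a block. The interaction tests whether both/ferrostatin-1 differs from RSL3/solvent. Keep a marker if the former is near one and convincingly smaller, with the ferrostatin-1 value inside the quantifiable range. Comparable ratios leave it unvalidated.

Also demand that RSL3 cultures contain more than both solvent cultures and the cell-free dish. Serum can supply lipids such as 12-HEPE, which may seem to rise when dying cells cease taking them up.

Confirm your choice with another inducer and, if feasible, a genetic rescue. In routine testing, give each feed antioxidant its own RSL3-free baseline too.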